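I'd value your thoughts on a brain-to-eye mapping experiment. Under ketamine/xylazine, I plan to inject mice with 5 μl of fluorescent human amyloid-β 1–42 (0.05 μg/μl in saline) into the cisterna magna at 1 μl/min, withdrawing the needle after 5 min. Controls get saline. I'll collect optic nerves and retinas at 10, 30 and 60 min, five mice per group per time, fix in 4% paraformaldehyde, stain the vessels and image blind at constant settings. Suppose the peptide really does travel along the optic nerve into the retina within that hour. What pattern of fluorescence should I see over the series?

Tracer in the cisterna magna mixes with cerebrospinal fluid, which continues into the sheath around the optic nerve. From there it can enter the spaces alongside vessels, so direct transport should appear as a front moving toward the eye.

Cerebrospinal fluid also drains to blood, so I wonder whether circulating peptide could light up the retinal vessels and imitate that route. You're injecting only 0.25 μg. Even if all of it entered roughly 2 mL of blood at once, it would reach about 0.1 μg/mL, some fifty times below its initial concentration in roughly 40 μl of cerebrospinal fluid. In practice it enters gradually, the liver and kidneys clear it within minutes, and the blood-retinal barrier restricts its entry. That contribution should be faint, and it wouldn't produce a gradient spreading from the nerve head.

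So at 10 min, I'd expect fluorescence mainly in the optic nerve sheath, strongest toward the brain, with little in the retina. By 30 min, it should be evident along the nerve and its vessels, reaching the optic disc and nearby retina. By 60 min, it should extend farther along the retinal vessels, outlining their walls and fading toward the periphery, while the nerve signal may level off or decline. Saline controls should show only autofluorescence. The exact timing may shift, but the order should be nerve, then disc, then surrounding retina.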